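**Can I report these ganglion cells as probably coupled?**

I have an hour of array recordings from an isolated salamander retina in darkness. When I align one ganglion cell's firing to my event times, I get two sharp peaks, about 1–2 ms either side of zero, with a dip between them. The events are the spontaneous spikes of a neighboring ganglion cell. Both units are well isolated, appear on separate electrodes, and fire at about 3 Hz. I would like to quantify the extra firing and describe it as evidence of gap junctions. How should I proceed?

The usual approach is to measure the short-latency excess in a cross-correlogram and read it as evidence of coupling. That reading falls short when the events are optic nerve shocks. Massed stimulation may change intrinsic excitability, and the resulting brief excitation can survive gap-junction blockade. Your events are spontaneous spikes, so there is no shock to cause that problem. Go ahead with the standard analysis.

1. Confirm the sorting. Each unit should have a clear refractory period and a stable waveform. Inspect near-simultaneous spikes to make sure that missed overlaps do not create the central dip.

2. For every reference spike, collect the other cell's spike times within 50 ms on either side. Histogram these lags in 0.5 ms bins, which are fine enough to resolve your peaks.

3. Divide each count by the number of reference spikes times the bin width in seconds. This gives the second cell's conditional firing rate in hertz.

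4. Build a baseline by randomly jittering one train within 10 ms windows and recomputing the histogram 1,000 times. This preserves slow shared fluctuations while destroying millisecond timing.

5. Subtract the mean jittered histogram from the real one and from each surrogate. Call a peak significant if it exceeds the 95th percentile of the surrogates' maximum values, which allows for testing many bins.

6. Sum the excess counts under each peak and divide by the spike count of whichever cell fired first. Report these two strengths with the peak lags and widths.

Sharp peaks on both sides of zero are the classic signature of reciprocal electrical coupling, because either cell can help bring the other to threshold. Shared input usually produces a single, broader central peak. If your peaks pass these checks, "probably electrically coupled" is a fair description.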